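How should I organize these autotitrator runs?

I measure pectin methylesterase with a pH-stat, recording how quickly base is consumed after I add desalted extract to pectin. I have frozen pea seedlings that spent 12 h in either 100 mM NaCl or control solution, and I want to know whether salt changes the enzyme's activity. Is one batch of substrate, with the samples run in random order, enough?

**Best answer:** Put the salt in the reaction vessel too. Salt appears to stimulate existing enzyme, and extraction and desalting remove that stimulus, so both groups could titrate alike.

Extract with 500 mM KCl instead of NaCl. Run at least three independent extracts with and without 100 mM NaCl, using matching boiled blanks, and compare rates within each extract. Your original comparison measures only extractable activity.

Then check the seedlings' wall pectin for de-esterification with a 2F4 antibody dot blot, because stimulation in a vessel cannot establish what happens inside peas.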